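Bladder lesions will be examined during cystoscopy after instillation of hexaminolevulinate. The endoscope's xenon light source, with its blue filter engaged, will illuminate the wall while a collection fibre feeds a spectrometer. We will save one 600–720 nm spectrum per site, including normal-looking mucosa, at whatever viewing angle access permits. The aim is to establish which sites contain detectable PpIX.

Like a surgical microscope, this endoscope can leak red lamp light, which mucosa reflects into the fibre. Baselines may consequently ascend at some sites and descend at others, and imposing descent could conceal weak emission.

Every spectrum will therefore be modelled as a straight line with unrestricted intercept and slope, plus nonnegative PpIX and photoproduct contributions. A site will be positive when the 99.99% confidence interval for PpIX, calculated from that site's own fit, lies above zero. Because the line is untested on this instrument, we will first inspect residuals from blank phantoms and normal mucosa.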